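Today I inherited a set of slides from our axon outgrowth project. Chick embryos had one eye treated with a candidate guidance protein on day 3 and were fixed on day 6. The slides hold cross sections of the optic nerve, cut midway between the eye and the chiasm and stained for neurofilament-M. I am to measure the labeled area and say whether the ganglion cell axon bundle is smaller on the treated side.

Can I attribute this signal to ganglion cells? Within a day 6 retina I could not, because precursors of all the neuronal classes temporarily make neurofilament-M, even ones lying beside the vitreous. Counting cell bodies there would require Islet1, with Prox1-positive and choline acetyltransferase-positive cells excluded.

These sections pass through the nerve behind the eye, though. Amacrine, horizontal, bipolar and photoreceptor precursors stay in the retina, and only ganglion cells send axons out of it. The existing stain suits the job.

I will code the slides, confirm matching stages and section levels, and discard oblique cuts. Then I will image with fixed, unsaturated settings, outline each nerve and apply one background-based threshold rule. Averaging three sections will give me the positive area per nerve, and I will compare treated and untreated sides with a paired analysis across embryos.

I will report the result as ganglion cell axon bundle area. Because caliber and packing also affect area, I will not convert it into an axon number.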